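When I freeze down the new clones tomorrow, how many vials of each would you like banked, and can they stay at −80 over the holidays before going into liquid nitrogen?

Please bank six vials of each clone, or three if you have many candidates still awaiting validation. They can stay at −80 over the holidays, as two or three weeks is fine for most established lines. Viability declines over months, so move them when you get back. If any are fragile, such as primary or stem cells, or are irreplaceable, transfer a couple of vials to nitrogen before you leave, any time after their first night at −80.

Freeze healthy cultures at about 70 to 80% confluence, with 1 to 2 million cells in 1 mL per vial. Use complete medium or serum with 10% DMSO and no selection antibiotic, and get them promptly into a controlled-cooling container. If a clone is short of cells, make fewer vials rather than dilute ones.

The next day, box them at the back of an alarmed freezer, ideally splitting each clone between two freezers in case one fails while everyone is away. Label them with clone, passage and date, and save some spent medium for mycoplasma testing.

Carry them to the tank on dry ice, and test-thaw one vial of each clone you plan to use. If time allows, do that before discarding the growing cultures. Once we've picked the keepers, expand those into working banks of ten to twenty vials.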